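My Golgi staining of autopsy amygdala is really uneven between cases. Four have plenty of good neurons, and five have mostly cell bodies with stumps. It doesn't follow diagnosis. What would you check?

I'd check time in formalin first, since long fixation typically gives cell bodies with stumps and varies widely between cases. Tabulate these for all nine and see what separates the groups:

- Compare fixation times. Months to years impairs rapid Golgi and Golgi-Cox, so request briefly fixed tissue or try Golgi-Kopsch, which is more tolerant.
- Look at postmortem interval, brain pH and agonal state. Delay or prolonged hypoxia damages dendrites irreversibly, so the remedy is case selection.
- See whether failures share a batch or had thicker blocks. Good neurons only near the surface suggest poor penetration, so use 3 to 4 mm blocks, fresh solution and longer impregnation.
- Focus through the stumps. If they end at the section surface, they were cut, and 150 to 200 µm sections will help.
- Check for previous freezing. Unfixed, thawed tissue digests itself during room-temperature impregnation, so for such cases test whether about 30 days of Golgi-Cox in an ice-water bath helps a spare block.

The quickest bench test is to stain spare blocks from two good and two bad cases together, at your usual duration and twice that. If the bad cases recover, it was processing. If they fail again, it's probably the tissue, and a Nissl section will show whether autolysis is to blame.

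Exclude persistent failures using criteria applied blind to diagnosis, because incomplete filling mimics dendritic atrophy. Keep comparing the same nucleus too, as amygdala nuclei differ considerably in dendritic morphology.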